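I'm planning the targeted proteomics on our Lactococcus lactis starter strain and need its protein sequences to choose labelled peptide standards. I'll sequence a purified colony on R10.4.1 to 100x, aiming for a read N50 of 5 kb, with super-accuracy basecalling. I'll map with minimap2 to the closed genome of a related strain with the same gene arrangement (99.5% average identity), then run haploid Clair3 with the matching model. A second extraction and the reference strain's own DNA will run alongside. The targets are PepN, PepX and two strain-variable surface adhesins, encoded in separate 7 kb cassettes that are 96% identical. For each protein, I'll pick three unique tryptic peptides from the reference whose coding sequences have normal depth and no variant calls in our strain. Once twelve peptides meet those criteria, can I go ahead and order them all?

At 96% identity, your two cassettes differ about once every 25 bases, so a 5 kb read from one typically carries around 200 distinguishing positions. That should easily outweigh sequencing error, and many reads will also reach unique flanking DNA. But that count assumes your cassettes resemble their reference copies, and these adhesins are known to vary. What would happen if one of yours carried many differences, some matching the other reference cassette? Reads lying wholly inside it could map to the wrong copy. A real substitution would then appear as a mixture of bases, which a haploid caller may leave unreported. If reads move in both directions, depth could stay normal, so a peptide with the wrong sequence could pass both your tests.

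Neither control would expose this. The second extraction would mismap in the same way, and the reference DNA lacks the variants that cause the trouble.

You can order the six PepN and PepX peptides, since those genes should have no close copy to exchange reads with, but hold the six for the adhesins. At 100x, some reads should span each 7 kb cassette into unique DNA on both sides. Build a separate consensus for each cassette from those reads, translate it, and order peptides that are present in one adhesin and absent from the other.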